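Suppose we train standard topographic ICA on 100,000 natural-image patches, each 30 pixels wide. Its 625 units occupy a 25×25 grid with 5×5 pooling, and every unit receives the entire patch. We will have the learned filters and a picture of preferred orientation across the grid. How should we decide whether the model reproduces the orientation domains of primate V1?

Every unit receives the entire patch, so nothing assigns it a place in the image. A unit has a grid address g, but learns its receptive-field center x and orientation θ. Training rewards correlated energies among grid neighbors, and θ becomes patchy as a function of g.

For those patches to be guaranteed in x, we would need x to follow g smoothly everywhere, with dense sampling and little scatter. Training promises none of this, and in fact the domains vanish when plotted against x. Distant domains probably cover the same image locations, though scatter and sparseness alone might do it.

It follows that we must estimate x. Fit Gabors, excluding normalized mean absolute errors over 12.5%, and plot θ at x with cyclic colors modulo 180° and no smoothing. Next to this, display θ and x over g, looking for positions that recur far apart.

To describe spacing, divide θ into 4, 5 and 6 equal classes in turn. Bin each class's centers into B equal cells, roughly one per center. A lattice gives each cell a fraction 1/B, so observed fractions p diverge from it by Σ p log(pB), summed over occupied cells. Falling in the bottom 5% of 10,000 equally sized uniform random sets from the same region indicates unusual evenness. High values settle nothing.

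Domains imply that neighbors in x share θ. Shuffling θ among fixed centers removes just that relation, so compare neighbor similarity with many shuffles. Since sampling might hide true domains, repeat with synthetic domains of matching unit density and V1-like size and scatter.

Real V1 has not been established to retain its domains here, so scrambling is insufficient to reject the model. Suspend judgment if the synthetic map doesn't clearly outperform its shuffles. Otherwise, stop treating the grid as cortex if the model clusters far less, and compare spacing and pinwheels with V1 if it clusters similarly.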